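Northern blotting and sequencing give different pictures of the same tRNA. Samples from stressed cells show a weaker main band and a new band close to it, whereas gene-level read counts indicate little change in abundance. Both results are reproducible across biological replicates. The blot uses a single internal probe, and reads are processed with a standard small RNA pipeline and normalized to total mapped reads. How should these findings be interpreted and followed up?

The likeliest explanation is that stress converts some of the tRNA into another form while its total abundance changes little. The blot separates these forms, whereas gene-level counts merge them. First, quantify both bands together against 5S or U6. A constant sum supports conversion.

Candidates include 3′ trimming, particularly CCA loss, a retained precursor sequence or an added tail. Shorter forms usually run faster, but assign close bands by their ends. In starved Trypanosoma brucei, CCA-less tRNA-Thr runs above the intact form on 8% polyacrylamide with 7 M urea, possibly because of residual folding. For other tRNAs or gels, the direction needs testing.

Altered modification or charging can also shift migration, with charging mainly visible on acid gels. Tail or CCA differences may already be in your data, so inspect the raw read ends, allowing for nontemplated additions and retaining multimapping reads. Check that size selection included full-length tRNA, because standard small RNA libraries often capture mostly fragments and reverse transcription stops. Normalizing to total mapped reads can also hide a global change.

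Next, run the samples on a long denaturing gel, with and without deacylation at pH 9 for 30 minutes at 37 °C. Collapse into one band indicates charging. If CCA-adding enzyme moves the new band up or down to the mature position, that indicates CCA loss. Use a second internal probe to check for cross-hybridization or modification-sensitive binding, and end-specific probes to locate any change.

If the band remains unexplained, excise both species and sequence their ends. Identical ends would point toward modification, which mass spectrometry can test. For reliable abundance, use a dedicated method such as mim-tRNAseq with spike-ins added per cell.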